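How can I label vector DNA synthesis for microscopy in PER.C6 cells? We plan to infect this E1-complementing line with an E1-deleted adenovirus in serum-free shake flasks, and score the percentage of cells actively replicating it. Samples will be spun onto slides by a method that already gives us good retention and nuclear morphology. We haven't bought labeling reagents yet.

Best answer: Losing or squashing suspension cells is what people normally warn about, but your slide method handles that. Think instead about the fact that your score will depend on cells metabolizing a synthetic nucleoside. A negative cell may be making no DNA, or may simply be unable to use that compound, and the ability varies among lines.

Two other complementing lines, HEK293 and HER911, support adenoviral replication yet give almost no viral signal with the popular ethynyl-deoxycytidine (EdC), probably owing to narrow kinase specificity. If PER.C6 behaves likewise, you'd badly undercount. Sharing E1 doesn't prove that it will, so test directly.

Start with the pair that works in those lines, 5-vinyl-2′-deoxyuridine (VdU) and intercalating acridine orange–6-methyl-tetrazine. Don't economize with a generic tetrazine dye, as those tried don't detect it. Give a small culture 50 µM VdU at 16 to 20 hours, fix, permeabilize, and stain viral DNA-binding protein in far-red. Follow with fresh 50 µM probe for 4 hours at 37°C. If the label suits PER.C6, the antibody-marked compartments should be brighter than in infected cells given probe alone. Begin scoring only once you've seen that.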